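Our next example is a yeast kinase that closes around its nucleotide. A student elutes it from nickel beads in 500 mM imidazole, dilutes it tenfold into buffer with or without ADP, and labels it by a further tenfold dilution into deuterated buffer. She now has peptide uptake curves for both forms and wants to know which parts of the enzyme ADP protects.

Notice that her enzyme sat in 50 mM imidazole and was labeled in 5 mM. Suppose this loosens the empty enzyme but leaves the closed one alone. Her subtraction would count that as protection by ADP, although both tubes got the same dose, and repeating the experiment would repeat the error.

Such selectivity is possible. In the serotonin transporter, imidazole can speed exchange in potassium yet hardly alter it in sodium. One membrane protein cannot predict a kinase, so she has to check.

She should remove the imidazole by gel filtration, confirm nucleotide binding, and label empty and bound enzyme, each with and without imidazole at the former concentrations and the same pH. For every peptide and time, she calculates bound minus empty uptake twice. The value with imidazole minus the value without is the distortion. For independent samples, its standard error is the square root of the four squared standard errors added together.

If the distortion is negligible, simple dilution is justified. Otherwise, only protection seen in the cleaned enzyme belongs to ADP.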